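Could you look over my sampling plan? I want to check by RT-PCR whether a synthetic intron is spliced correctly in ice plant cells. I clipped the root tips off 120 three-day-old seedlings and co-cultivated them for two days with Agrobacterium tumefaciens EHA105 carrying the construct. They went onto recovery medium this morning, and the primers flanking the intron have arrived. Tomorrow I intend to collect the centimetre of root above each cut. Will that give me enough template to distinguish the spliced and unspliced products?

Collect the cotyledons instead, then blot and freeze them immediately. In young ice plant seedlings, EHA105 gives transient expression mainly in cotyledons, with none detectable in roots by GUS staining. Clipping the root tip helps more seedlings transform, but the wound does not predict where they express. Your root pieces could yield neither product, even if splicing works perfectly. Leave out the hypocotyls too, since they probably dilute your template. Evidence for this pattern is limited, so confirm it by staining whole seedlings infected in parallel with an intron-containing GUS reporter.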